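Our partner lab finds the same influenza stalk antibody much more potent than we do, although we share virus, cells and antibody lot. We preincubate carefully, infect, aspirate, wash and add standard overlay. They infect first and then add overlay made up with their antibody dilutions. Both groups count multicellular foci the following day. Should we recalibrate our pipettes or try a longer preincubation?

Their overlay contains antibody, and yours does not. Their antibody can therefore keep infected cells from growing into foci all night, which could explain a gap of roughly tenfold. Longer preincubation will not restore that activity. Add antibody to your overlay at each full test concentration, and agree to count only clusters of five or more cells. Because antibodies may differ, check the explanation with triplicates of your schedule, theirs and continuous exposure. If theirs matches continuous exposure and yours gives a higher EC50, switch to theirs.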